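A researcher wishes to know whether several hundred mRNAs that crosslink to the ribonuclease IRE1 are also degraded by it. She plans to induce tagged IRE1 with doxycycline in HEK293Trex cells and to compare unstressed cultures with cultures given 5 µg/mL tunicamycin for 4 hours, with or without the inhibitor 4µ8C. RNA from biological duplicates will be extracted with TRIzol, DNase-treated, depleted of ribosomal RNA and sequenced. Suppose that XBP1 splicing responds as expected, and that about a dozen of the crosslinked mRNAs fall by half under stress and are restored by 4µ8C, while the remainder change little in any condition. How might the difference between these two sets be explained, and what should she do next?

The likeliest explanation is that binding to IRE1 is usually insufficient for degradation. The dozen are probable substrates of regulated IRE1-dependent decay, while the rest contact IRE1 without being efficiently cleaved. She should compare the sets for XBP1-like sites, typically a CUGCAG-like sequence in a hairpin loop, confirm the decreases by RT-qPCR, and test candidates with purified IRE1, using loop mutants to establish specificity.

Crosslinking reports contact, which can arise simply because an mRNA is being translated at the ER membrane. Cleavage also requires a suitable, accessible site.

Continuing transcription could in principle hide decay, but at a constant synthesis rate, substantially faster decay still lowers the level. Stress-induced transcription that is independent of IRE1 would show up as a rise with 4µ8C. XBP1-driven transcription might offset cleavage for a few mRNAs, but is very unlikely to balance it across hundreds. The XBP1 splicing and the twelve responders also show that the enzyme, inhibitor and four-hour window all work. Most of the crosslinked mRNAs are therefore not appreciably degraded under these conditions.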